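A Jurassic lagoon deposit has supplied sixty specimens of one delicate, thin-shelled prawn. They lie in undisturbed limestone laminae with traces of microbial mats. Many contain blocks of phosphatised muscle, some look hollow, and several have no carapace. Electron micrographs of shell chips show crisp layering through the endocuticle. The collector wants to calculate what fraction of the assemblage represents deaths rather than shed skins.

The natural first move is to count the layered shells as carcasses, reasoning from lobsters that resorption before moulting would have destroyed the layers. To see what that assumes, write the effect of any observation E as follows:

Odds of carcass after E = odds before E × P(E given carcass) / P(E given moult).

An observation helps only when the two origins produce it at different rates. A dead prawn leaves laminated cuticle, but a thin-shelled prawn can also shed cuticle with its fine inner laminae intact. The evidence is too sparse to fix the denominator, and it may be as large as the numerator. Layering therefore gives no grounds for "probable carcass".

Now let E be muscle. A moulting animal swims away with its muscle, so the denominator is effectively zero and muscle establishes a carcass. Search for it in every specimen, using visible light and 365 nm ultraviolet.

Next let E be emptiness. Moults are empty, but carcasses also appear so if their flesh vanished or was overlooked. Both possibilities must be made small. Confirm that comparable prawns in the same beds routinely preserve muscle, and require a well-exposed body. Because both tissues luminesce, also take emission spectra at several spots of about 1 mm² through a 410 nm long-pass filter. Calculate S(λ) = I(λ) / maximum I, and compare with known muscle and cuticle from this deposit. A match to cuticle everywhere then supports a moult.

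Lastly, shedding can remove the carapace while leaving sternum, limbs and pleon articulated, whereas decay usually goes on to part the cephalothorax from the pleon. Exposed corpses can lose carapaces too, so this pattern adds confidence only after calm water and rapid covering are confirmed.

With C carcasses and M moults, deaths make up C / (C + M) of the assigned specimens. Report the indeterminate remainder alongside, and document each assignment.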